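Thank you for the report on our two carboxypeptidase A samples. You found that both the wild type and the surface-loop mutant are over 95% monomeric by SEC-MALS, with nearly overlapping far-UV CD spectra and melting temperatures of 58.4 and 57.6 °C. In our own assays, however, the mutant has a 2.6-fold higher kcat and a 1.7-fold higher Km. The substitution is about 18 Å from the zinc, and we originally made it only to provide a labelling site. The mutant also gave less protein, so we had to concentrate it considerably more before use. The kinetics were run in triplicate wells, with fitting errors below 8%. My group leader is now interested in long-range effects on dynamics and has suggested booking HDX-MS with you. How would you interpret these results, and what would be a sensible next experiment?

I would hold off on HDX-MS and first repeat the kinetics with independent preparations. Our results show similar overall folding, stability and oligomeric state, but don't establish how much of each sample is active. Distant substitutions can affect catalysis, but here the mutation is confounded with different handling, and triplicate wells and fitting errors don't capture variation between preparations.

I would consider these explanations, in order:

1. The active enzyme concentrations may differ from those assumed. The wild type could be partly inactive or short of zinc, so compare it with your earlier batches and published values. Remeasure both by absorbance at 280 nm, checking for scattering, and ideally titrate with a tight-binding inhibitor such as potato carboxypeptidase inhibitor. This could explain kcat, but would not by itself change Km. Given the different yields, also check whether the two shared a gene version (native or codon-optimised) and expression temperature. In a protease that folds with difficulty, these alone can shift apparent kcat as much as you see, probably through folding quality, with little change in melting temperature. That may not hold for your enzyme, but any mismatch calls for fresh expression, since even an inhibitor resin may not equalise the samples.
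2. The stocks may carry different components into the assay. Concentrating the mutant also enriches retained contaminants, possibly including peptidases, while differences in free zinc or buffer can alter the kinetics. Run both through SEC into the same buffer and reassay. Activity that survives excess inhibitor would suggest a contaminant.
3. The faster reactions may be outside the initial-rate range. Substrate depletion can inflate apparent Km, so keep conversion below 10% and check that rates are proportional to enzyme concentration.

Those checks should take a few days with your existing material. The deciding experiment is then to prepare each protein at least twice more, in parallel, from constructs differing only at the mutated codon. Match the host, induction and expression temperature as well as the activation, zinc treatment and concentration steps, simply growing more culture for the mutant. Assay them on the same day with one substrate stock, spanning roughly 0.2 to 5 times Km, and calculate kcat per titrated active site.

If the difference persists, preferably also with both proteins expressed at a second temperature, HDX-MS becomes worthwhile, ideally comparing both proteins with and without an inhibitor. A second substitution at that position would also be informative. Bear in mind that kcat/Km has risen only about 1.5-fold, so any change in exchange may be subtle. If the difference disappears, you have the neutral labelling site you originally wanted.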